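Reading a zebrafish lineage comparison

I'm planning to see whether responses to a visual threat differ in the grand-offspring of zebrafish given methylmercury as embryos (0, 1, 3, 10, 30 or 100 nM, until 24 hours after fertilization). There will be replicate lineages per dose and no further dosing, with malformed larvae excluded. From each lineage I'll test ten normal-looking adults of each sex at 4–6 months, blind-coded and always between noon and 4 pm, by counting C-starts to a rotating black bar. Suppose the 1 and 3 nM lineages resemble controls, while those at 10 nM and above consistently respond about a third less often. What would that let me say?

A C-start requires a fish to see the bar, process the threat and move, so I wonder whether poor swimmers could be scoring as though they had poor sight. Excluding malformed larvae and testing normal-looking adults makes gross motor defects unlikely to explain a drop of a third. Subtler motor or arousal changes remain possible. They would matter if I claimed visual impairment, but my question is whether responses to a visual threat differ, and those would be ways of producing that difference.

Could the grand-offspring have been exposed directly? The dosed embryos contained the germ cells that made their offspring, but not those that made their grand-offspring. Two generations of growth should also dilute residual mercury to a negligible level.

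I could therefore say that ancestral embryonic exposure at 10–100 nM reduces escape responses to this visual threat by about a third in normal-looking, unexposed adult grand-offspring. That is a transgenerational behavioural effect, with 10 nM the lowest effective concentration tested and no detected effect at 1 or 3 nM. I wouldn't yet assign it to vision or to an epigenetic mechanism. A tap-evoked startle test and electroretinography would help locate the deficit.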